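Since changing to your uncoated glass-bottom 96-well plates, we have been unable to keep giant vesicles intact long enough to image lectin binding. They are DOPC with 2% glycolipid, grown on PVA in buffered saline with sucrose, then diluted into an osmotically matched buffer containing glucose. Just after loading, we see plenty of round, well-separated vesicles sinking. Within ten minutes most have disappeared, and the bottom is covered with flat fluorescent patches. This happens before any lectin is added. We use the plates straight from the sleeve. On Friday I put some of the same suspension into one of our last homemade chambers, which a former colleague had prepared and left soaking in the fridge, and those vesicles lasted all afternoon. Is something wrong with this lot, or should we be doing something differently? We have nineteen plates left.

The lot is very likely fine, but the glass needs blocking. In salt-containing buffer, DOPC vesicles adhere to bare glass and rupture into the flat bilayer patches you describe. Your colleague's chamber was probably soaking in BSA or casein, and Friday's result shows the suspension is sound.

1. Add 100 µL of 1 to 2 mg/mL fatty-acid-free BSA in buffer to each well.
2. Leave for 30 to 60 minutes at room temperature, or covered overnight in the fridge.
3. Rinse three times with your matched glucose buffer, without letting the glass dry or scratching it with the tip.
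4. Leave some buffer in the well and add vesicles with a wide-bore tip.

Compare blocked and untreated wells on one plate. Vesicles should still be round in the blocked wells after an hour. If patches persist, try β-casein at the same concentration, then 0.1 mg/mL PLL-g-PEG, ideally on plasma-cleaned glass. If all three fail, send us the lot number and images so we can investigate.

BSA and casein preparations can carry glycoproteins that bind lectins, so avoid milk and include a blocked well with lectin alone, plus vesicles without glycolipid. PLL-g-PEG is the better choice if the floor lights up. Your nineteen plates should all be usable, and you only need to block the wells for each experiment.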